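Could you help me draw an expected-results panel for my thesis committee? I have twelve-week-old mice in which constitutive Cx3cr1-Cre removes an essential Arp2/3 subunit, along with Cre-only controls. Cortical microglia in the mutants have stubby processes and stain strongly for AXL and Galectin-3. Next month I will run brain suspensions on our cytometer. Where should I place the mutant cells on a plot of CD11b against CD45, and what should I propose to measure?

Draw the controls as one CD11b-high, CD45-low cloud. Draw the mutants as two clouds in that same CD45 band, one near the controls and one far lower on CD11b.

Your staining may tempt you to move everything upward on both axes, but that picture comes from inflammation. When Arp2/3 is lost during development, activation markers can climb while identity markers fall, and some cells change much more than others. Add a CD45 rise only if you have independent evidence for it.

For the analysis, take live, single CD45-positive events lacking CD3, CD19, Ly6C and Ly6G. Locate CD11b background with a fluorescence-minus-one tube, and inspect the full axis before drawing boundaries. Do not require P2RY12 or TMEM119, which may also decline. If two clouds appear, report low/(low + high) per mouse, plus both markers' intensities in each cloud. One overall median would conceal the split.

Label the sketch as a prediction, since it rests on a single knockout model and a small CD45 increase remains possible.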